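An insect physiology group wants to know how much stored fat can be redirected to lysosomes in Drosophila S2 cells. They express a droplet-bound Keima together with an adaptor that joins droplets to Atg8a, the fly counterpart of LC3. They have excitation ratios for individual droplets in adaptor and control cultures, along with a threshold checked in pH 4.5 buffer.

Let f be the fraction of droplets inside lysosomes. These pass the threshold with probability s, and free droplets with probability b. The observed positive fraction is p = fs + (1 − f)b, giving f = (p − b)/(s − b).

Plain counting assumes s = 1 and b = 0. Lipid loading may raise lysosomal pH, lowering s precisely in adaptor cultures, which acidic buffer cannot reveal. Whether flies behave this way is uncertain, so measure s and b per condition, classifying lipid-stained droplets by LAMP1 enclosure. As s approaches b, use enclosure alone.

Finally, f excludes expelled droplets, so check surface LAMP1 and medium triglyceride for exocytosis.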